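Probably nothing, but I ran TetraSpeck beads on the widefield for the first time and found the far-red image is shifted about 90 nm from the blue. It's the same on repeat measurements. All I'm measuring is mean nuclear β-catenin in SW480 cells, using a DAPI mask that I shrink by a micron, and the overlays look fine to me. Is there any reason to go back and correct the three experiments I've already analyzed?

No, there's no reason to correct them. A reproducible 90 nm offset between blue and far-red is normal on a widefield, and usually comes from residual chromatic aberration or small differences between filter cubes.

Your mask sits a micron inside the nuclear edge, about eleven times the shift. Even on the worst side you still have roughly 0.9 µm of margin, so you're sampling essentially the same nuclear pixels. The offset also applies equally to every condition imaged with that setup.

It would matter if you moved on to colocalizing small puncta or measuring distances between channels, and then you'd register the images using beads taken with the same objective and filters. For now, save the bead images with a note of the offset, and keep analyzing as you have been.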